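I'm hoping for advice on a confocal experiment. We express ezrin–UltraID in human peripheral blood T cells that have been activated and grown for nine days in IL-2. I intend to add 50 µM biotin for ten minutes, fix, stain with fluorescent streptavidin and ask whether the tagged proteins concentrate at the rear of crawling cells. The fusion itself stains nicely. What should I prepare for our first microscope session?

Prepare cells given 500 µM biotin for 16 hours, plus a 2-hour set, all in their usual medium without prior biotin starvation. Your brief pulse can fail in expanded primary T cells whatever the readout, leaving you photographing their naturally biotinylated mitochondrial enzymes. Rinse thoroughly before fixing. Because these conditions are only a starting estimate for imaging, compare against untransduced cells and cells without extra biotin, and keep the shorter incubation if it clearly exceeds both. Proteins move over hours, so the images will show where tagged proteins ended up.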